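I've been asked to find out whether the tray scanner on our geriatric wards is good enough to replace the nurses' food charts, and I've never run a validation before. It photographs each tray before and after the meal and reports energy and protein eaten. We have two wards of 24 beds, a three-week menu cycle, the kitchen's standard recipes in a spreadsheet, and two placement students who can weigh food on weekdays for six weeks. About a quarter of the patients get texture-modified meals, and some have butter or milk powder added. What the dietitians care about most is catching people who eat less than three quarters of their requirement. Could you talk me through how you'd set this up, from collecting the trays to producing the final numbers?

I'd compare both the scanner and the nurses' charts against weighed intake on the same trays, with the patient-day as the main unit. Agree pass criteria with the dietitians first, for example catching at least 85% of days below 75% of requirement and doing no worse than the charts. Ask your governance team about approval and consent, including for patients with dementia.

Use week one to pilot, check the recipes for implausible ingredient amounts and convert them into energy and protein per 100 g as served. Then collect for five weeks, covering the whole menu cycle. Around six patients a day, with staggered student shifts covering all three meals, gives 150 patient-days. Aim for 50 or more different patients, including plenty of poor eaters and at least a quarter on modified textures. With 60 low-intake days, sensitivity will be uncertain by about ten percentage points either way, and more with repeated patients.

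Weigh each component to 1 g before service and again afterwards, always scanning before separating the leftovers. Record added butter and milk powder at preparation, because the camera cannot see them. Log snacks, supplements and spills separately. Nurses should chart as usual, and neither they nor the students should see scanner results. Put a study label on each tray so that nobody clears it unweighed.

Calculate reference intake from weight eaten and recipe composition. Before opening the scanner results, check component weights against usual portions, since one extra zero can badly widen the limits of agreement. Correct only slips confirmed by the weighing sheets or photos, and if there are any, report results before and after correction. Compare tray intake first, reporting mean bias and Bland-Altman limits of agreement for energy and protein. Then add the same off-tray intake to all three methods and classify each day against the dietitians' requirement for that patient. Report sensitivity, specificity and predictive values, bootstrapping by patient for confidence intervals. Count failed scans and blank charts too.

Show modified and fortified meals separately, and note that weekends went untested. If the scanner passes only on ordinary meals, keep charts for the rest. Either way, the wards will still need a way to record snacks and supplements.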